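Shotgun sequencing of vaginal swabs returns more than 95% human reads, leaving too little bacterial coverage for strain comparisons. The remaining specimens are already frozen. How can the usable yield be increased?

Your best bet is selective host lysis and nuclease digestion before extraction, followed by deeper sequencing. QIAamp DNA Microbiome, HostZERO and MolYsis all work this way. The catch is that freezing damages some bacteria, exposing their DNA to the nuclease. Lactobacilli generally hold up better than Gram-negatives such as Prevotella, so use depleted material for strain comparisons and untreated material for abundances.

Check the storage medium first. Swabs frozen dry or in saline or nonlysing transport medium are worth trying, and glycerol improves the odds. In a lysing preservative such as DNA/RNA Shield, the bacteria are already open and this approach will destroy their DNA too.

Pilot six to eight expendable specimens, covering Lactobacillus-dominated and diverse communities. Thaw once on ice, split each into treated and untreated portions, include bead beating after depletion, and carry a blank. Compare human and 16S copies by qPCR, then sequence one or two million reads each. Judge by unique coverage of your target species, since a better bacterial percentage can hide heavy losses. Expect to need a low-input library kit. Going from 97% to 70% human already gives ten times the bacterial reads.

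For lysed specimens, or if losses are severe, simply sequencing deeper is the most dependable option. Aim for roughly 10 to 20-fold coverage per target. At 97% human, 20-fold coverage of a 2 Mb genome takes about 3 Gb if that species supplies half the bacterial reads, but nearly 30 Gb if it supplies 5%. Use your existing data to pick the samples where that is affordable.

For a few defined or scarce species, hybridization capture works on existing libraries, though it misses genes absent from the bait design. Methylation-based depletion, such as the NEBNext microbiome kit, also works after extraction but needs long DNA and gives variable gains. If specimens were frozen in glycerol, reserve some for culture, because isolate genomes give the cleanest strain comparisons.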